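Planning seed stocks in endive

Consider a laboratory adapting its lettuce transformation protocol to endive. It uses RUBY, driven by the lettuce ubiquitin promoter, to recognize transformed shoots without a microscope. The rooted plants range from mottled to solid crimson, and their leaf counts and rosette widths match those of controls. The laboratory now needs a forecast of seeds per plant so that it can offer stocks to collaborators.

A selfed seed count reflects both working ovules and working pollen, and rosette size measures neither. In lettuce, this promoter can produce uniformly deep red RUBY plants that thrive and shed yellow pollen, yet give about 0–50 selfed seeds instead of a thousand or more. They accept wild-type pollen, which points to male sterility.

Whether endive behaves likewise must be checked. The lettuce evidence is slender, and RUBY seems harmless in most species. However, waiting until harvest to find out could cost the best lines.

Raise twice the lines required, retain the mottled ones, and make successive sowings of wild type. From the day flowering begins, apply wild-type pollen to marked heads on each crimson plant, leaving other heads to self. Record survival and filled seeds per head, including on controls. If crossed heads fill while selfed heads stay empty, keep crossing and plan for small stocks. If both fill normally, selfing will do.

Promise seed only after counting it. Should fertility suffer, try a weaker cassette, such as the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.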